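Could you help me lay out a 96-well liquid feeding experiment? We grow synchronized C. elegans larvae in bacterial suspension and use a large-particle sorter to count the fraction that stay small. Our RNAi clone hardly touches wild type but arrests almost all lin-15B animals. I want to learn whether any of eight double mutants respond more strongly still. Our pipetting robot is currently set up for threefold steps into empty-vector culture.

An arrest percentage tells you how many worms crossed a threshold, but not how far past it they went. With a clone this weak, lin-15B may be only just over, and losing a third of the dose could bring arrest close to zero. Your robot's first step removes two thirds.

Match the two cultures for density, then program RNAi-to-vector volumes of 100:0, 85:15, 75:25, 67:33 and 50:50. Run lin-15B and one double in replicate wells, avoiding high temperatures, which can arrest these mutants without RNAi.

Keep the strongest mixture that leaves approximately 5–20% of lin-15B animals small. You are looking only for increases, so there is no need to hunt for a midpoint. If arrest collapses between neighboring mixtures, try the doubles on the weaker one or add an intermediate.

Then run each double beside both parents from the same suspension, with vector-only wells for every genotype, and confirm hits with another weak clone.

The evidence for this window is slim and comes from agar plates. If your liquid pilot still shows high arrest at 50:50, continue downward.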